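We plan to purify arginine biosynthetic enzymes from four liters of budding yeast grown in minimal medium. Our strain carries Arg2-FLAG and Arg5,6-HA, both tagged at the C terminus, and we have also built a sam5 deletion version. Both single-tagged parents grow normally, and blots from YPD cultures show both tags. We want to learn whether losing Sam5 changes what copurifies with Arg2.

Start with what produces a healthy culture. Cells either import arginine or make it. YPD supplies it, so growth there says nothing about synthesis. Normal parental growth, even on minimal medium, shows only that the pathway tolerates one tag at a time.

Could architecture fill the gap? Arg5,6 is cleaved into a kinase and a reductase, and the tag should stay on the reductase, sparing the kinase that binds Arg2. Yet this pair can cause arginine auxotrophy, perhaps because each tag weakens a larger assembly. Known partners therefore cannot clear a combination.

Neither can another genotype. Deleting SAM5 can remove this requirement while making tagged Arg7 with tagged Arg5,6 fail instead. It follows that each actual strain must show that it can grow on its own arginine.

1. Collect untagged, both single-tagged and double-tagged strains, with and without SAM5.
2. Wash the cells, adjust to about OD 0.5, and spot tenfold dilutions on YPD, minimal medium, and minimal medium with 1 mM arginine.
3. Look for failure of the double alone on minimal medium. Arginine rescue places the defect in that pathway. If only a complete amino acid mixture rescues, omit each in turn, then confirm that the required ones suffice together.
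4. Before committing four liters, calculate doublings in liquid minimal medium as log2(final OD / starting OD). Reserves may support one or two, so redilute and check that growth continues.
5. Confirm any defect in independent isolates, or show that it segregates with both tags in a cross.
6. If the pair fails, purify from separate single-tagged strains, or move or change a tag and retest. Adding arginine leaves the defect in place while repressing and inhibiting the pathway you want to study.

The evidence is limited to plates in one prototrophic background, and the mechanism is inferred. Your tags and linkers may work, but assume that the SAM5-positive double needs arginine until it passes.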